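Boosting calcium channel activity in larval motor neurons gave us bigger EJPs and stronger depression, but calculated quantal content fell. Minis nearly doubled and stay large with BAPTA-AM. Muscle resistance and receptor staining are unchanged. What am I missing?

Most likely your minis now include multivesicular events, which can persist in BAPTA-AM, TTX or calcium-free saline, so dividing by them underestimates release. Stronger depression fits increased release probability.

1. Check by measuring quantal size from evoked events. Without TTX, lower calcium separately for each genotype until about 80% of suprathreshold stimuli fail (possibly 0.1 mM or less), so most successes are single vesicles. Collect about 100 successes and divide your original EJPs by the first amplitude peak. Failures or variance-mean analysis provide a cross-check.
2. Your EJPs may also be approaching saturation. Remeasure with two-electrode voltage clamp, or in calcium low enough to keep EJPs under 10 mV. Applying Martin's correction to existing data is a quick first check.
3. If the first evoked peak is enlarged too, the quanta may really be larger. With the muscle unchanged, suspect more glutamate per vesicle, and check VGLUT staining and vesicle diameter by electron microscopy. Quantal content could then really fall as homeostatic compensation.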